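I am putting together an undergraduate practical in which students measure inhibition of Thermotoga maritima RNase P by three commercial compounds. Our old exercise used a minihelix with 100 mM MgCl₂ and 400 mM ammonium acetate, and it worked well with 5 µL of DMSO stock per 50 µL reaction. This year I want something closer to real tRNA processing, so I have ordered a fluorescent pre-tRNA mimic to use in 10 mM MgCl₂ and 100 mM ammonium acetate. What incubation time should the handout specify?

The time will depend on your solvent, which probably needs changing. Those volumes give 10% DMSO, and the class could see little cleavage even without an inhibitor. Minihelix reactions rich in magnesium and salt may cope with around 30%, whereas the mimic in a leaner buffer may cope with just 2% or so. That guidance comes from only a few bacterial assays, so rehearse with your enzyme.

Using this year's substrate and buffer, record progress curves at 0, 0.5, 1, 2, 5 and 10% DMSO. Express each starting slope as a fraction of the slope without solvent. If the fraction is still close to one at 10%, your recipe can stay.

If it drops, make the three stocks from powder in PEG 200. Students can then still pipette 5 µL, since 10% PEG 200 can be compatible with the mimic. Check that everything dissolves, and repeat the rehearsal with PEG.

Only then choose an incubation within the straight part of the curve. Give each group a water-only control alongside its vehicle control, and verify cleavage yourself on a denaturing gel.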